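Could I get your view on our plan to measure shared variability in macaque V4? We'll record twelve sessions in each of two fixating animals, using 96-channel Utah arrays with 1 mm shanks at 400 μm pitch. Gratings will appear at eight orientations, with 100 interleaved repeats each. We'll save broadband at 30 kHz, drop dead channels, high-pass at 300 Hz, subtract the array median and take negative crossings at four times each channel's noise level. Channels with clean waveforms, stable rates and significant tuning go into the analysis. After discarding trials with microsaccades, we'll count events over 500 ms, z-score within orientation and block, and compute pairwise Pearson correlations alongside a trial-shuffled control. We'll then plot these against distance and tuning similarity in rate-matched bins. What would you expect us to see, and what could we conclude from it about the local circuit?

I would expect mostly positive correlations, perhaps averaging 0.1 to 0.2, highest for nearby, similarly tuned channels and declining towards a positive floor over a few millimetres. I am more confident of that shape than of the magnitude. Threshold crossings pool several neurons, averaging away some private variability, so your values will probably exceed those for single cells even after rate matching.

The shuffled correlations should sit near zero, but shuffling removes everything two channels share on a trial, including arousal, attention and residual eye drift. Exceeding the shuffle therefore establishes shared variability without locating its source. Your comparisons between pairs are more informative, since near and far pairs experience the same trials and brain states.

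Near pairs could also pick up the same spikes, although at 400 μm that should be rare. The comparison also needs near and far pairs to be alike electrically. Would correlation fall with distance even if the neurons were independent? It might, because neighbours can share background fluctuations that one array-wide median cannot cancel, and these can carry both channels across threshold at once. A minority of such events could inflate the correlation while leaving tuning and average waveforms convincing.

Electrical events should coincide within a fraction of a millisecond, whereas most shared neural variability is much slower. In the first session, therefore, plot submillisecond coincidences against distance and compare them with the number expected from the rates. An excess across many pairs would suggest shared background, which dropping a few channels cannot cure. In that case, whiten the saved voltage across channels using spike-free covariance and repeat the detection, checking that the excess disappears while rates hold up.

Trends that pass this test in both monkeys would describe how small V4 populations covary, though they would not establish connectivity.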